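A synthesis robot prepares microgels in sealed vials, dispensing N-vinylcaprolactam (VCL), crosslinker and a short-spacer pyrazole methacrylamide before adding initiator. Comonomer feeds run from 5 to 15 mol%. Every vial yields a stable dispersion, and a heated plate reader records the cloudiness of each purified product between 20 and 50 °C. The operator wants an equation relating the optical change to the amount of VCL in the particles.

Reversible clouding arises when incorporated VCL collapses. This fast comonomer, with hydrophobic groups near its backbone, can exclude VCL almost entirely around 15 mol%, so feed cannot stand in for composition.

Neglecting crosslinker, dry mass in grams is m = nM + 139.2v, for n moles of comonomer of molar mass M and v moles of VCL. Proton NMR integrals per proton, A, scale with moles, so an internal standard gives n = n_standard × A_pyrazole/A_standard. Hence v = (m − nM)/139.2.

Plot the optical change against v/m. Where VCL vanishes, dispense comonomer later or, preferably, substitute a long-spacer methacrylate.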